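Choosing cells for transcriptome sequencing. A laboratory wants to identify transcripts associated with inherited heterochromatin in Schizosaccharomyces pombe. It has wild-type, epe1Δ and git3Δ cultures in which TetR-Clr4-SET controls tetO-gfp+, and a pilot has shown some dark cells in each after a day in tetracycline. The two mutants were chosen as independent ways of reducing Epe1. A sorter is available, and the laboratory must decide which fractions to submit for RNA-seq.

Most people would collect the late dark cells from both mutants and look for shared transcripts. That assumes both strains were equally silenced at release. Deleting epe1 leaves initial silencing intact, but deleting git3 impairs it, even while increasing spreading at a native boundary. Sequencing could therefore capture differences in starting state and label them memory. The evidence for this defect is narrow, so check your own strains before booking the sort.

1. Run every strain without tetracycline. Set one off gate at the 99th percentile of GFP-negative cells, and compare entire histograms with silenced wild-type and unsilenced controls. This step determines what the libraries can mean.
2. For strains with matching baselines, add tetracycline and calculate retention as final off fraction divided by initial off fraction. Compare by doublings as well as hours, since slow division exaggerates persistence. These strains can proceed to sorting.
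3. For a shifted strain, record defective initial silencing and unresolved inheritance. Do not submit its late dark cells as a memory population. The ratio cannot rescue them, because it does not equalize chromatin and becomes unstable when few cells start off.
4. If that strain has a distinct off population, consider sorting it before release. Check H3K9 methylation by ChIP, then grow it with and without tetracycline to see whether silencing decays even with the tether bound. Restrict conclusions to this subset.
5. Assess Epe1 separately, using colony color and RT-qPCR of ade6+ just outside the mating-type boundary. Expect git3Δ to increase silencing there, though less than epe1Δ. If Epe1 is responsible, the double mutant should resemble epe1Δ, and cgs1Δ should raise Epe1 and reduce spreading in git3Δ.
6. Measure Epe1 protein, because RNA-seq would miss its reduced translation.

These precautions rest on reasoning and have not been validated. Even a clear boundary result shows spreading without establishing inheritance.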